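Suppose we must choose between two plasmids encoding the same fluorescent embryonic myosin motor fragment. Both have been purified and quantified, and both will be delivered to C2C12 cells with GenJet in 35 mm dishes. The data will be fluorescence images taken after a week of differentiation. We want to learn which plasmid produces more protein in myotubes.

The decisive detail is that the cells must fuse after receiving DNA. Approximately, signal equals myotube area multiplied by expression per unit area, so delivery must preserve both factors.

The manufacturer's suspension transfection impairs fusion, shrinking the first factor even with extra cells. Transfecting finished myotubes sacrifices the second. It follows that we should treat attached myoblasts that are ready to fuse, at about 95% confluence.

Complexes should form concentrated, so combine 2 µg DNA with 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes at room temperature. Cells must also stay covered, so replace their medium with another 200 µL serum-free DMEM before adding the mixture. Allow 20 minutes at 37°C, then supply 2 mL warm growth medium.

After 3.5 hours, a practical interval that has not been optimized, rinse and change to differentiation medium containing 2% horse serum and 1 µM insulin. Renew it daily.

On day 7, score five random fields at identical settings as fluorescent area multiplied by total intensity. Verify the ranking by immunoblotting.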